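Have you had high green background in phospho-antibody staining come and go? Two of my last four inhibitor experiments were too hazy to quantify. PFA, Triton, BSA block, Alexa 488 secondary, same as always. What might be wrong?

My best bet for intermittent haze is the fixative, since aged PFA or longer fixation raises green autofluorescence. Check these in order:

1. If unstained, fixed vehicle cells glow, use fresh methanol-free 4% PFA for 10 to 15 minutes, then quench with 100 mM glycine for 10 minutes.
2. If haze appears with secondary alone, suspect old block, drying or uneven washing. Make fresh, filtered 3% BSA, add 5% serum from the secondary's host, and use spun secondary at about 1:1000. Keep samples wet and wash three times for five minutes.
3. If only inhibitor-treated samples glow without antibodies, the compound is probably fluorescent. Dynasore, for example, emits in green and red and can persist through fixation, Triton and rinsing. Switch inhibitor or use a channel where those samples are dark.
4. If only fully stained cells are hazy, titrate the primary. Also compare raw intensities with a good run, because autoscaling makes a weak phospho signal look like high background. Prompt fixation helps preserve that signal.

Next time, include unstained vehicle, unstained inhibitor and secondary-only coverslips, all processed through to mounting. Meanwhile, look at a cell-free patch on the bad slides, as haze there points to mountant or deposited antibody or, if only on treated slides, inhibitor that has spread into the mountant. If the cause stays elusive, an Alexa 647 secondary avoids most autofluorescence.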